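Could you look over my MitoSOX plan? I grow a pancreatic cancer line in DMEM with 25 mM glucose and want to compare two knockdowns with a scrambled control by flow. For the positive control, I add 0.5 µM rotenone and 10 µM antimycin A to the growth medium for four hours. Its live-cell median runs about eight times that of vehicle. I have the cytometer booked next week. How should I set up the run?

Keep your positive control as it is. In some glycolytic cancer lines, hours of rotenone and antimycin barely raise MitoSOX unless they are given in glucose-free medium. Experience differs among labs, so each line needs checking against vehicle. Your eightfold shift is that check: these cells respond well with glucose present, and you have no reason to starve them.

1. Plate both knockdowns and the scrambled control at matching density in your usual DMEM.
2. Treat extra scrambled wells with your inhibitor mixture or vehicle for four hours.
3. Stain every sample with the MitoSOX concentration and timing you already use, then wash and acquire promptly.
4. Include unstained cells, single-stain controls and a spectrally compatible viability dye, and hold the detector settings constant.
5. Gate live single cells and express each knockdown's median relative to that day's scrambled control.

Repeat with independent cultures on at least three days, confirming each time that the positive control still separates clearly from vehicle.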